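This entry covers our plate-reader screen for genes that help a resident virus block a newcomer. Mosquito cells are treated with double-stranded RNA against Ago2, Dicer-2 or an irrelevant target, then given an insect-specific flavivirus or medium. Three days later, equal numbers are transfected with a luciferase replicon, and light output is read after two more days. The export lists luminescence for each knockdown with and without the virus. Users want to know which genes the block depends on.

A quick ranking by fold reduction would label a gene dispensable whenever its knockdown wells stay dark. Yet weakening RNA interference can let a benign virus damage cells, and damaged cells also give little light. That can hide a complete loss of the normal block.

1. Confirm each knockdown, and prepare a clear sister plate with virus-only and mock wells for every treatment. Include the transfection reagent. Replicon-only controls cannot reveal harm that requires both knockdown and infection.
2. Inspect this plate daily through the luciferase reading. Injury may only begin on day three or four, so matching numbers at transfection is insufficient.
3. Run MTT on the reading day. Within each knockdown, calculate viability as 100 × infected signal / mock signal. This is the deciding measurement, and it reflects both cell number and metabolism.
4. Calculate the block as log10(replicon-only light / pre-infected light), and list it beside viability. Flag readings near background, because they conceal differences.
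5. Repeat with a replicon from an unrelated virus family. Suppression found only in unhealthy wells suggests a nonspecific effect, though healthy cells can block unrelated viruses too.
6. Score a gene only when knockdown and control cells remain comparably healthy. If a deeper block accompanies lower viability, enter "probable cell damage, role unresolved". Do not enter "not required". If the sister plate is missing, record damage as the leading untested explanation.
7. Follow up unresolved genes in cells with intact RNA interference, which better tolerate infection. Compare resident viruses with and without sequence shared with the replicon. An advantage due to RNA interference should vanish with an unmatched replicon and come with 21-nucleotide RNAs from both strands of the shared region.

The evidence behind this precaution is limited and correlational. Partial knockdowns may suffer less than knockouts, and the sister plate will tell you whether yours do.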